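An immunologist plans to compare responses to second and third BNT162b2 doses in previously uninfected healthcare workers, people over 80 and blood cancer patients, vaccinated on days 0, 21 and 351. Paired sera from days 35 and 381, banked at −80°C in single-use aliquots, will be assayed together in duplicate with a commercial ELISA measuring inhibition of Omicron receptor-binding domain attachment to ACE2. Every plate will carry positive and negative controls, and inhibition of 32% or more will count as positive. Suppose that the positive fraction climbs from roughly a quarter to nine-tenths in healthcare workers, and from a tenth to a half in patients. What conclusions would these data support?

The assay measures how well serum antibodies block Omicron receptor-binding domain from attaching to ACE2, which is a surrogate for neutralisation. Pairing the sera and testing them together limits differences due to donors and assay runs.

The day-35 sera will have been frozen for about a year longer, so degradation would favour the third dose. However, it would take a large loss of activity to turn nine-tenths positive into a quarter, and IgG is stable for years at −80°C. Single-use aliquots also avoid repeated thawing. Storage is not a credible explanation for the rise.

The data would support the conclusion that Omicron-blocking activity is substantially more common a month after the third dose than two weeks after the second, rising by roughly 65 percentage points in healthcare workers and 40 in patients. Blood cancer patients benefit but still lag behind, with half remaining below the 32% threshold. The over-80s would need to be judged on their own figures. These findings describe improved functional antibody responses, although the threshold is not itself a measure of clinical protection.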